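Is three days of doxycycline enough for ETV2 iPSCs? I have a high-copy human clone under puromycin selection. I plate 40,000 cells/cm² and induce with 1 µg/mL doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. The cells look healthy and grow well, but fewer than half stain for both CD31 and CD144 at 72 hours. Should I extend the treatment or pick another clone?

Change your base medium first. Advanced DMEM/F12 contains insulin, one contributor to poor purity during ETV2 induction. Plain DMEM/F12 can take you above 90%.

Seed 100,000–300,000 cells/cm² so the wells are nearly confluent overnight, then give three days of plain medium with only your doxycycline added. Accept the drop in cell number. You recover it afterward by replating on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Reports from different labs conflict, so run both media side by side and compare day 3 staining.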